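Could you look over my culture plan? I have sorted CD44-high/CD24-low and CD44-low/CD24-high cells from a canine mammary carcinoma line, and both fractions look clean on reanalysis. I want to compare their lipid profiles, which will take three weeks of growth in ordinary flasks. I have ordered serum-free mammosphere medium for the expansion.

Make your first candidate DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. It can keep both fractions of transformed human mammary cells stable on plastic for about a month. In mammosphere medium, attached stem-like cells can produce epithelial CD24-high progeny within two weeks, while sorted non-stem cells die.

Findings differ between laboratories and may not transfer to dogs. First grow both fractions attached in each medium for 14 days, comparing viability, CD44/CD24 and morphology. Expand in whichever preserves both, and restain weekly and at harvest.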